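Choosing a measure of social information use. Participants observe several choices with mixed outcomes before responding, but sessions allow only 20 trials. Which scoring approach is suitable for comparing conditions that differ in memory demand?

I would score repetition of successful and unsuccessful demonstrated choices separately, and use the difference as the main measure. Memory load can reduce copying overall or make it less selective, and a single copying score confuses the two.

1. For each participant and condition, calculate the proportion of demonstrated successes repeated and the proportion of demonstrated failures repeated. Plot both for each person, with the rate for undemonstrated options as a baseline.
2. Test the effect with a mixed logistic regression, predicting whether each demonstrated option was chosen from its outcome, the condition and their interaction. The interaction is your main test. Include participant intercepts and, if the data support them, slopes. If people make just one choice or a fixed number per trial, a conditional logit choice model handles the competition between options better.
3. Keep the numbers of options, successes, failures and responses equal across conditions, and work out chance by simulating a random chooser. Counterbalance serial position, since recent demonstrations are often remembered best.
4. Score only choices made before participants receive their own feedback, or use the first choice, so that personal learning doesn't contaminate the measure.
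5. Check strategies before calling a gap a memory cost. Hiding a demonstration can lead a minority to reproduce it exactly, failures included. They remember every choice, yet get the same zero difference as a guesser. Flag people who copy the whole set on at least half the trials containing a failure, and try other cutoffs. Compare their prevalence across conditions, and report the effect for everyone, then descriptively without them. Telling why they copy takes outcome recall probes and a debrief.

With 20 trials, I would use just two conditions of ten trials each within participants, with about four demonstrated choices per trial. Use two trials each with zero to four successes, since poor demonstrations expose indiscriminate copying best. That gives 20 observations of each outcome type per condition, although those within a trial are not independent. This can support a group comparison, but individual scores will be noisy. Simulate the design to choose your sample size, and pilot to check that the easy condition is below ceiling.

If you prefer a signal detection summary, use d-prime, treating repeated successes as hits and repeated failures as false alarms. Add 0.5 to each count and 1 to each total to handle extreme rates. The proportion of optimal choices is simpler for a general audience, but hides the type of error. I would skip individually fitted learning models with so few trials.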